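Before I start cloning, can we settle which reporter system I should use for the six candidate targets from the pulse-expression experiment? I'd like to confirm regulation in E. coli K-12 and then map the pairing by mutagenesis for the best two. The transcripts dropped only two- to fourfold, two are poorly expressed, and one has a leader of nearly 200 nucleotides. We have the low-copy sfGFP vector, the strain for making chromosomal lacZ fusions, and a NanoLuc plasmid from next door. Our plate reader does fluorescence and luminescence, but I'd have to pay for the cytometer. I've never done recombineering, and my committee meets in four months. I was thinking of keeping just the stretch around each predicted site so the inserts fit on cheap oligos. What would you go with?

I'd use the low-copy sfGFP vector with your plate reader. It resolves twofold changes, makes mutagenesis easy and fits comfortably into four months.

Don't trim to the predicted sites, though, because you could lose Hfq-binding sites, structure or the real pairing region. PCR each whole leader from its transcription start through the first 10 to 20 codons, further if the site lies downstream, and fuse it in frame under a constitutive promoter. A 200-nucleotide leader is no problem.

- Express the sRNA from a compatible plasmid, ideally in its deletion strain, and compare with empty vector in three biological replicates.
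- Include a known target, an unrelated fusion and cells without GFP for background subtraction. Read in PBS or minimal medium, since LB fluoresces.
- Clone all six together, since the two weak ones may be fine with a new promoter. Move any that stay below about three times background to NanoLuc.

For the best two, change one to three seed bases in the sRNA, make the compensatory target changes and test all four combinations, checking basal signal each time. Before ordering primers, scan each insert for a second match to that seed, even a weak one. If there is one, compensate the sites singly and together, since repairing only one may not restore repression.

Chromosomal lacZ is worth learning later if you need single-copy confirmation, and you can skip the cytometer. If a fusion doesn't respond, try a longer insert before dropping that target.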